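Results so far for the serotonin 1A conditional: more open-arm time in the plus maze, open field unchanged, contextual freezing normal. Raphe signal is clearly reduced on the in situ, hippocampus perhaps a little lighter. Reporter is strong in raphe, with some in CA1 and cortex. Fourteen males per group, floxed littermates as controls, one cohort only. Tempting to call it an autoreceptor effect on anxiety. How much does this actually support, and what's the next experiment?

It supports a preliminary plus maze phenotype, but not yet an autoreceptor effect on anxiety. Fourteen per group is respectable, but this is one positive test in one male cohort, with no control for Cre itself. The CA1 and cortical reporter signal also leaves heteroreceptor loss open. If your in situ is chromogenic, a slightly lighter hippocampus could hide substantial mosaic deletion, since staining is nonlinear and positive cells may mask negative neighbors. Spared cells could also sustain normal freezing. Developmental autoreceptor suppression can increase anxiety, so your direction needs particular care.

First, quantify receptor binding in raphe, CA1 and prefrontal cortex by autoradiography with labeled WAY-100635 or 8-OH-DPAT, using about six mice per genotype. Reporters can recombine more readily than your allele, so the forebrain may prove intact. Before calling it spared, count negative neurons in both genotypes by fluorescent in situ against the floxed sequence, or patch cells and score their 5-HT1A currents. Check closed-arm entries and distance in your existing videos too, to exclude an activity effect.

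The decisive experiment is raphe-restricted deletion in adults. I'd inject AAV-Cre or a control virus into the dorsal and median raphe of floxed mice, wait four weeks, and run the plus maze as the primary outcome, followed by the light-dark box. Use about 15 to 20 per group, include both sexes, and score blind. Blunted 8-OH-DPAT hypothermia afterwards is a convenient check of autoreceptor loss. Tamoxifen-inducible Tph2-CreER is better if you need specificity for serotonin neurons.

Reproducing the phenotype would make your case. A negative result would leave developmental effects, forebrain loss or chance, so repeat the original cohort alongside it, adding Cre-only controls.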